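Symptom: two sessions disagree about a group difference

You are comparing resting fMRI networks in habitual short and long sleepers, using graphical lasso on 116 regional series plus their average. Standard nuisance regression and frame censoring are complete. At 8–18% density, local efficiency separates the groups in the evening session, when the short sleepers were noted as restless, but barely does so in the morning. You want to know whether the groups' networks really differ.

Likely cause: Head motion may still be shaping the graphs. Supplying the average as a 117th series gives essentially no protection, even though the estimator conditions on it. Graphical lasso remains prone to motion effects between about 5% and 25% density, with few at higher densities.

Fix: Drop the added node. Regress each regional series on the global average, with an intercept, and refit using the 116 residual series. Removal at this stage should reduce the motion relationship. Also fit the 116 unregressed series, since global regression can warp group comparisons.

Check: Set each participant's penalty to give matching densities over approximately 2–50%. For each session and version, plot the correlation between local efficiency and mean framewise displacement against density. Test the change with a paired bootstrap of participants. This remedy has limited validation, particularly in people who move a lot.

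Then: Model local efficiency ~ sleep group + mean displacement + mean connectivity, defining connectivity as the average of all pairwise regional correlations. Report both versions. If restlessness accompanies short sleep, adjustment can erase a true effect, so a vanished difference does not prove artifact.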